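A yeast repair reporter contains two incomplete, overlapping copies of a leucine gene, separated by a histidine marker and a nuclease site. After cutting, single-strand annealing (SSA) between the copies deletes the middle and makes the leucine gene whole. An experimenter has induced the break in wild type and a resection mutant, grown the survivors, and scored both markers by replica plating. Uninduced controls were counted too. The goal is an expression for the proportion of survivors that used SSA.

The expression follows from the two events needed for a Leu+ score. The gene must be rebuilt, and the colony must then grow on the replica before it is read.

1. Let N be all colonies, S those carrying the SSA product, and g the probability that such a colony grows without leucine. The His− Leu+ count A is approximately gS.

2. Using A/N as the SSA frequency assumes that g equals one. If a mutation lowers g, perhaps through growth lag or silencing, A/N falls with no change in pathway. Replication reproduces this bias.

3. The missed colonies have lost the histidine marker, so they join the His− Leu− count D. If they make up a fraction f of that class, S = A + fD.

4. Plate counts thus place SSA anywhere between A/N and (A + D)/N. Finding f requires DNA. Recover at least 10–20 double negatives per strain from nonselective plates and sequence their junctions, with parental and Leu+ controls. A whole leucine gene lacking the middle segment identifies SSA. End joining needs its own junction, while failed reactions stay unresolved.

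5. If k of n tested colonies show SSA, f = k/n, and the estimate is (A + Dk/n)/N. Correct this for the uninduced background.

6. Sampling makes f uncertain, so attach a binomial interval. When k equals n, the exact two-sided 95% lower limit is 0.025^(1/n), or about 0.83 for 20 colonies. Excluding a minor pathway takes more sequencing.

7. Colonies record only the endpoint. Obtain timing from junction qPCR at several times, divided by each strain's late value. Because cutting precedes repair, also measure the intact break site against an uncut locus. Normalizing the product does not cancel slow cutting.

Present survival, timing and junction identity as distinct results. The evidence for hidden SSA products is narrow, so f must be measured in each strain. If it is near zero, the simple count stands.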